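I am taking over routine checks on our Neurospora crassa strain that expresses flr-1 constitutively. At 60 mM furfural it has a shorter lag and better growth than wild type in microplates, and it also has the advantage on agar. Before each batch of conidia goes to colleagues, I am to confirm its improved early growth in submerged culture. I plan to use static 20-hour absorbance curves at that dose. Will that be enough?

When would those curves let me down? They can make a furfural-sensitive deletion look like wild type even though agar exposes it. That is why screening unknown strains calls for both formats, a range of doses and separate scores for germination, lag and growth.

Here, though, the formats agree on this strain's advantage, and early submerged growth is exactly what I must confirm. Microplates detect that kind of tolerance. I will go ahead with the reader alone, include wild type, untreated wells and matching blanks, and release batches that show the expected advantage.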